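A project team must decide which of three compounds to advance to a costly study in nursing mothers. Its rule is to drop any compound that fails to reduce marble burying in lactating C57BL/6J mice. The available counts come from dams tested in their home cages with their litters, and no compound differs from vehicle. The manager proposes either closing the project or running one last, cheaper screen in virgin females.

1. Do these counts justify closing the project?

They do not. Dams with pups bury roughly one of 20 marbles, so effective and ineffective compounds look alike.

2. What would support a decision?

Retest dams after 30 minutes alone, with their litters warm and beyond hearing. A new cage alone is insufficient. Because evidence is sparse, confirm that separation raises vehicle counts before ranking compounds.

3. Can virgins substitute?

They cannot. Repeated low-dose citalopram can bring separated dams near zero without affecting virgins, so that screen could eliminate a useful candidate.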